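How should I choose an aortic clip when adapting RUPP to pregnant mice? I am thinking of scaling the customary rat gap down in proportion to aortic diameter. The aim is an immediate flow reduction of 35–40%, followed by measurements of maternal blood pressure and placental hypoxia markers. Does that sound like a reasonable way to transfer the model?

You would be scaling from a clip that doesn't give 35–40% at placement. Rat gaps run from 0.20 to 0.23 mm, and the widest of those initially cuts flow by about 85%. This is known for silver clips in anesthetized Sprague-Dawley rats on day 14, with ovarian clips in place. Mice need their own measurement.

Pilot a range of gaps in a few dams, including some wider than your calculation suggests. Keep anesthesia constant and log downstream flow with a mouse-sized probe for ten minutes before the clip and five minutes after. Run shams with matching dissection and a clip on fat to confirm that flow otherwise stays level. Divide clipped flow by baseline flow, aiming for 0.60–0.65, and open the gap if the ratio is lower.

Don't copy the 0.43 mm that experience suggests for rats, or the 0.10 mm uterine and ovarian clips that spare their hindquarters, since both are rat dimensions. Choose the gap from your mouse readings, then test whether it raises blood pressure.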